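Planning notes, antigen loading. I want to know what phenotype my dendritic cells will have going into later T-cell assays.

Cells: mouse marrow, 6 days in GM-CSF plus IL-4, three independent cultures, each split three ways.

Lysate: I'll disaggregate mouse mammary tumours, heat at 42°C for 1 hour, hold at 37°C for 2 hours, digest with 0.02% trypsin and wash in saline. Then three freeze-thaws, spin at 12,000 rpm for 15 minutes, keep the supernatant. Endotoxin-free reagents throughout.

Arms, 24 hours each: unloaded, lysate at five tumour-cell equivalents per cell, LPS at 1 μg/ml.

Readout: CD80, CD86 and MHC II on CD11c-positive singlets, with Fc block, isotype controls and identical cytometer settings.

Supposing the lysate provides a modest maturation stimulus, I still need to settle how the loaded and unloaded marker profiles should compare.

Loaded cells should show modestly higher CD80, CD86 and MHC II than unloaded cells, with LPS giving the strongest response. The expected order is unloaded, then lysate, then LPS.

Marrow cells grown for six days in GM-CSF and IL-4 are already a mixture. Most CD11c-positive cells have intermediate MHC II and fairly low CD86, while a minority have matured spontaneously. A modest stimulus should move more cells into the MHC II-high, CD86-high population and raise median fluorescence, leaving considerable overlap between the histograms. CD86 will probably show the clearest change. The percentage positive for MHC II may hardly move because it starts high, so intensity is the more useful measure.

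Could the lysate kill enough cells to mimic this shift? It would have to remove a sizeable share of the immature cells selectively, or leave many nonspecifically stained dead cells in the gate. Neither is likely with this preparation. The dilute trypsin is washed away before lysis, freeze-thawing introduces no detergent or solvent, and the spin removes coarse debris. What remains is mostly soluble cell contents in saline, and five cell equivalents for 24 hours is an ordinary loading dose that dendritic cells generally tolerate well. Background death from culture and harvesting is shared by all three arms, and a large rise in nonspecific staining would show in the isotype controls. I can therefore read a modest increase as maturation.

For each marker, I'll express median fluorescence relative to the unloaded arm of the same culture and show all three paired results, along with the MHC II-high, CD86-high fraction. The loaded cells going into the T-cell assays should be partly mature, with somewhat more presenting and costimulatory molecules than unloaded cells and fewer costimulatory molecules than LPS-treated cells.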